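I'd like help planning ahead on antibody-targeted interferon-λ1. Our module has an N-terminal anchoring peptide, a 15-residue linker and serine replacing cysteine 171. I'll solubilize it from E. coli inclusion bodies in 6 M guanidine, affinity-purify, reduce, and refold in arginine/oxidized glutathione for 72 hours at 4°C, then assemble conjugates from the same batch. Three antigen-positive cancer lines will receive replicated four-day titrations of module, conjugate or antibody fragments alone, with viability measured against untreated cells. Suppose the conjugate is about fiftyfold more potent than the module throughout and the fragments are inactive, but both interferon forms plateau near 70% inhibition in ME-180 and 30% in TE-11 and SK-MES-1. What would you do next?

I would take the conjugate forward, treating the plateaus as each cell line's maximal response to interferon-λ1. The next experiment would confirm that the fiftyfold gain comes from antigen binding. I would not rework the refolding on the strength of these curves.

With a mutated, tagged protein recovered from inclusion bodies, it is natural to wonder whether incomplete folding limits the effect. However, inactive molecules lower the effective concentration, shifting the curve to the right while leaving its maximum unchanged. To lower the ceiling, the preparation would have to act as a partial agonist or contain a receptor-blocking species, and nothing here points to either. The same material gives 70% inhibition in one line and 30% in two others, which points to differences between the cells. Because module and conjugate share a batch, its active fraction should also largely cancel in their comparison. The substituted cysteine is the unpaired one, so replacing it should reduce disulfide scrambling.

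The pattern is what targeting should produce. Tethering interferon to the cell raises its local concentration, so the receptors are engaged at a lower dose. The maximum still depends on receptor abundance, downstream signalling and how strongly that signalling restrains growth. Interferon-λ is often mainly cytostatic, so partial inhibition over four days is unsurprising.

To establish antigen dependence, repeat the titration with excess unconjugated antibody, which should push the conjugate's curve back towards the module's. A simple mixture of fragments and module that cannot assemble should behave like the module alone. Phospho-STAT1 or MxA dose responses would then show whether the potency gain is also present at the level of signalling.

Report EC50 and maximal inhibition separately for each line, and use ME-180 as the lead model for subsequent efficacy work, since it offers the largest response window.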